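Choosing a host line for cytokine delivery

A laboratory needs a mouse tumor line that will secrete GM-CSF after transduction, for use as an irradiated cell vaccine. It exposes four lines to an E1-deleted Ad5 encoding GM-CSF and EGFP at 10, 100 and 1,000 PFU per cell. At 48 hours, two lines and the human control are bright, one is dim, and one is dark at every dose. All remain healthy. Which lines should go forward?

Reporter fluorescence records transgene expression, which can be undetectable even after a virus has entered a cell. This matters when mouse lines are screened for immune studies with an E1A-intact oncolytic adenovirus. There, dark and healthy cells may still express E1A, raise MHC I and CD80, and form responsive tumors, so E1A decides which lines are kept.

The present vector lacks E1. It has no E1A to express, and a blot would be blank however well it entered. The vaccine also depends on transgene output, so the ordinary reporter screen addresses the right question.

Take the two bright lines forward. Measure the percentage of live cells that are EGFP-positive against a mock control, and confirm GM-CSF secretion by ELISA, expressed per million cells per 24 hours. Choose the lowest dose that gives adequate secretion with good viability, and check that secretion persists after irradiation. Hold the dim line in reserve and set the dark one aside. The absence of killing is expected with a replication-defective vector.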